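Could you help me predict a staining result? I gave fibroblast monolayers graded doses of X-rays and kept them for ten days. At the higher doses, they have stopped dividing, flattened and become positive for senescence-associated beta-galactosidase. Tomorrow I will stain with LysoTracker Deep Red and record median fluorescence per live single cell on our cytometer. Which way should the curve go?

Expect it to rise and perhaps level off. Deep Red falls with dose when it is summed over a briefly treated spheroid, because that total depends on how much living tissue remains. You are measuring each live cell separately, so having fewer cells cannot itself lower the value, and established senescence usually expands the lysosomal compartment.

Go ahead with the usual analysis. Stain at matched cell densities for equal times, gate live singlets, subtract each dose's unstained median to correct for autofluorescence, and plot the fold change over unirradiated cells.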